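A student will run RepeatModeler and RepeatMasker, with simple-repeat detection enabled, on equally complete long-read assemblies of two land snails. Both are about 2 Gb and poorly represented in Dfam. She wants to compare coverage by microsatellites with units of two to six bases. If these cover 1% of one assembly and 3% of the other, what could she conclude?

Model answer: Using one detector across species can mislead when the target takes forms that it cannot recognise. Influenza subtyping primers validated on bird viruses can fail on virus-rich pig swabs, probably through poor matching. In snail assemblies, the corresponding danger is that long satellite arrays escape the pipeline and depress total repeat content.

That error requires the measured category to include the overlooked form. Her category contains only units of two to six bases, and short units are exactly what RepeatMasker's built-in tandem search targets. That search does not depend on a species library, either.

She can therefore use the output as it stands, sum the intervals with those unit lengths, and conclude that the second assembly has about three times the microsatellite coverage of the first.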